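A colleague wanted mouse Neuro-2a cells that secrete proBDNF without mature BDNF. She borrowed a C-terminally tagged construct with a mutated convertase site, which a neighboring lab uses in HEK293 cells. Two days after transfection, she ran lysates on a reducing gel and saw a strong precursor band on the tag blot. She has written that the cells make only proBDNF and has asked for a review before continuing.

The conclusion needs a blot of Neuro-2a medium. Lysates can be dominated by precursor even when the secreted protein is efficiently cleaved. Experience in HEK293 cannot fill the gap, because another line may have proteases that cut elsewhere. The GDF15 mutant R193A, for instance, still yields mature-sized protein in Caco-2 cells. How often other proteins escape is unknown, so she should check hers.

She should first search all of proBDNF, including the mature domain, for two arginines separated by two residues. For each candidate product, she should allow 0.11 kDa per residue, add tags and glycans, and confirm that the epitope remains. A nearby cut could look just like normal maturation.

Next, she should blot reduced medium from empty-vector, wild-type and mutant cultures of both lines. Within each line, she should compare mature / (mature + precursor) between constructs, remembering that precursor held in the matrix inflates this fraction.

If mature protein persists, separate convertase and metalloproteinase inhibitor treatments can narrow down the enzyme, and a double mutant that is still secreted can test the site. Her claim stands only if mature protein is negligible in Neuro-2a medium.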